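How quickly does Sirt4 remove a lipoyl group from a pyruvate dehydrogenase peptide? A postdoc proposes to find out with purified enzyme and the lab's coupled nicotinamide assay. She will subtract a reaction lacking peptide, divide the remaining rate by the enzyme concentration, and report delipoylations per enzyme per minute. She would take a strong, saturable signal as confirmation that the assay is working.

A strong signal would show that NAD⁺ is being cleaved, but would not establish how much peptide is delipoylated. Hydroxymethylglutaryl CPS1 peptide is a good substrate for purified Sirt4, yet its nicotinamide release is double to triple the deacylation found by mass spectrometry, even after a no-peptide subtraction. With acetyl-CPS1 the readouts coincide. The ratio for lipoyl peptides is unsettled, so she can borrow neither result.

The place to start is a paired measurement. She should run her reaction under the same conditions for nicotinamide detection and LC-MS, stopping aliquots at the start and end with an equal volume of 0.5% trifluoroacetic acid. Lipoylated and unmodified peptide should each be quantified against standards, with the loss of one matching the gain of the other. Acetyl-CPS1 can serve as the control expected to agree in both assays.

She can then calculate f = delipoylated peptide / blank-corrected nicotinamide across her times and concentrations. If f holds steady, multiplying later readings by it is the first correction to try. For this report, she should calculate turnover from the measured product.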